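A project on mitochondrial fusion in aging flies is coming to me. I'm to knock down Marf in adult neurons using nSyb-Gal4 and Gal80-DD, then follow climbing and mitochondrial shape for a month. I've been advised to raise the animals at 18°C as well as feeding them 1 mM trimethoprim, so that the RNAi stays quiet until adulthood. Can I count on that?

I can count on much tighter repression of this driver, though not on silence, and I should follow the advice. The benefit is established with Vps13D RNAi, where the drug at 25°C lets through enough knockdown for adults to emerge climbing poorly. Adding cool rearing cuts defective motoneurons to roughly a fifth and gives adults that climb normally before declining. Slightly enlarged larval mitochondria and excess Ref(2)p in day-1 brains still remain.

How much residual activity matters for Marf isn't established, but my driver is the same, so 18°C is the default. I'll use both drug and cooling all the way to eclosion, then put the adults on plain food at 25°C.

A control RNAi will get identical handling. I'll compare climbing on day 1, and since good climbers can have abnormal cells, I'll also look for fragmented neuronal mitochondria in larvae and uninduced adults. If the groups match, I'll attribute later differences to adult knockdown. If they already differ, I'll report that defect as developmental and measure subsequent change from there.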